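A dark patch on a brain scan, probably caused by EEG cables, can make activity look one-sided. Software discards dim areas as lying outside the brain, so real cortex goes unanalysed and seems silent. More generally, a rule that removes one kind of case beforehand can manufacture a pattern among the remainder.

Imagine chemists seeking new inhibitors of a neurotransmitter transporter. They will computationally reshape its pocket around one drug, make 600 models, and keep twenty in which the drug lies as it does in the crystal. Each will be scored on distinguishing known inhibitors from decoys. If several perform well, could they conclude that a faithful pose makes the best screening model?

The models with unfamiliar poses are their darkened cortex: absent from the winners because they were never examined. The result would flatter faithful poses, and might conceal a better pocket.

Among class A G protein-coupled receptors, another group of drug targets, pose does not reliably foretell screening success. A flipped drug can leave the best model, perhaps because the emptied cavity suits other chemical families, while a faithful model can do worse than the crystal. Whether transporters behave likewise needs checking.

The chemists should keep about 25 models by docking score and protein quality, whatever the pose, and group them by interaction fingerprint, a list of drug–protein contacts. They should then test each group's best scorer, including groups of one, against the crystal, and confirm the winner with inhibitors held in reserve.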